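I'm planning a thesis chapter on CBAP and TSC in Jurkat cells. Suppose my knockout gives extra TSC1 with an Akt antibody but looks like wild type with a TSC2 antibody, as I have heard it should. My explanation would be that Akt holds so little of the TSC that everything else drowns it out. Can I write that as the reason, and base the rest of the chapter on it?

You can offer it as the likely reason, but you can't present it as demonstrated. Two things are firm. Jurkat cells lacking CBAP yield more TSC1 in pan-Akt precipitates, with no shift in precipitates of TSC1, TSC2 or TBC1D7. Also, Akt brings down only a small share of the complex. Those facts fit your explanation without proving that one accounts for the other.

For the thesis, you could write, "The difference may escape detection with subunit antibodies because Akt-associated complexes are a minority of those recovered."

Happily, your next experiments need only the observation. Keep using an antibody to total Akt, with an IgG control, and probe for Akt, TSC2 and TSC1. If TSC1 per TSC2 changes while TSC2 per Akt stays level, the recovered pool has a different composition. If the two subunits decline together, less complex is binding. Show the TSC2 precipitate alongside for comparison.

Build the chapter on those ratios from the Akt precipitates, and put the drowning-out idea in the discussion as your favored interpretation.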